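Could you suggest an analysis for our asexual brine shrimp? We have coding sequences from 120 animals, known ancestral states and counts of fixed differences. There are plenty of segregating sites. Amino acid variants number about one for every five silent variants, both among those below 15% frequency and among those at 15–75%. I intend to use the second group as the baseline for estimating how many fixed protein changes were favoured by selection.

Your baseline is suitable. In a clonal organism, my first concern would be sweeps dragging weakly deleterious mutations to fixation. When that happens, excluding variants above 75% hides the relaxed constraint and inflates the adaptive count.

However, that process needs a supply of weakly deleterious variants, which would appear as an excess of amino acid changes among rare polymorphisms. Your ratio is about 0.2 in both classes, so the difference is essentially zero. There is no such excess, and thus no reason to extend the window. Doing so could even lower the estimate wrongly, by admitting beneficial variants that have yet to fix.

I would proceed in the ordinary way.

1. Count amino acid polymorphisms (PA) and silent polymorphisms (PS) at derived frequencies of 15–75%.
2. Take the corresponding fixed differences, kA and kS.
3. Calculate a = kA − kS × PA/(PS + 1). For you, this means subtracting about a fifth of kS from kA.
4. Bootstrap whole sequences for an interval, and report it alongside the window and the four counts.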